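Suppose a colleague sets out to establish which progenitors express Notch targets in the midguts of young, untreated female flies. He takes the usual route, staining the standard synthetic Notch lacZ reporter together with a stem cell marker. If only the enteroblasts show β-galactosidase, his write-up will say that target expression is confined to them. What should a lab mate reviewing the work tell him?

The staining could be flawless and the conclusion would still be wrong. Stem cells in these guts express E(spl)mα, mβ and m3 in a Notch-dependent manner. The standard reporter, Su(H)GBE-lacZ, misses this weak expression, so more guts of the same genotype would only repeat the omission.

He should begin again with E(spl)mβ-lacZ, expecting strong label in enteroblasts and much fainter label in stem cells. Because both are now positive, lacZ can no longer tell him which cell is an enteroblast. He should co-stain with anti-Delta (DSHB, 1:300) and anti-β-galactosidase (Cappel, 1:6,000), and pick out stem cells by Delta.

Next he needs to show that the faint label belongs to those cells. Guts without the reporter, imaged at identical settings, will establish the background. Stem cells with no bright neighbour will let him exclude spillover from enteroblasts.

The essential control is to remove Notch, since faint staining alone says nothing about what drives it. He can express Notch RNAi in progenitors with a temperature-controlled driver, crossing at 18°C and moving 3- to 5-day-old adults to 29°C for 7 days. Controls lacking the RNAi should receive the same shift. The faint signal should disappear with knockdown, and any that survives effective knockdown must not be counted as Notch activity. He should acknowledge that knockdown produces tumours of stem-like cells, which differ from normal stem cells in both state and neighbours.

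Finally, he should keep the claim qualitative. The faint label might come from steady, low activity or from earlier pulses preserved by long-lived β-galactosidase, and these images cannot decide between them. Its brightness should not be treated as a measure of graded or current signalling.

He should drop the claim of confinement and, if the controls hold, report Notch-dependent expression in stem cells alongside much stronger expression in enteroblasts.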